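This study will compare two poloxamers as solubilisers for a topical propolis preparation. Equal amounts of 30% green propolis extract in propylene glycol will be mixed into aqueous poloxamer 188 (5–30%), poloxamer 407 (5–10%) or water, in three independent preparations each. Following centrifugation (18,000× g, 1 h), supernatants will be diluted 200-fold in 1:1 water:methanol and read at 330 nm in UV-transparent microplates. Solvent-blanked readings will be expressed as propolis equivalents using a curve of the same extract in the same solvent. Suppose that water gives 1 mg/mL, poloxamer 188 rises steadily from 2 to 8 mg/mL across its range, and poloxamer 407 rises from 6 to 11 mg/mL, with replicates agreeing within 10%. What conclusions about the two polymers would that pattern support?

I first want to know whether the polymers could change the reading without changing how much propolis is in solution. Poloxamers barely absorb at 330 nm, and a 200-fold dilution leaves at most 0.15% polymer in 50% methanol, where micelles should largely fall apart. Samples and standards therefore present their chromophores in nearly the same environment. Any remaining spectral effect is far too small to give a several-fold difference.

Next I wonder whether suspended resin could survive centrifugation and dissolve in the methanol. Poloxamer 407 at 5–10% is below its usual gelling range, so an hour at 18,000× g should clear coarse material while leaving micelles. The more viscous 30% poloxamer 188 might retain some fine droplets, but that would flatter the weaker performer and could not explain the advantage of 407. Propylene glycol is equal throughout, so the water control covers its contribution.

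I also have to consider what 330 nm represents. In green propolis it mainly reports cinnamic acid derivatives, including artepillin C, and other phenolics, while largely missing waxes and many terpenoids. The values need not equal total dissolved mass, but expressing them as propolis equivalents already allows for this, and the comparison remains fair.

I would conclude that both polymers increase solubilisation of the UV-absorbing constituents in a concentration-dependent way, and that 407 is clearly more effective per gram. At 5%, it gives 6 mg/mL against 2 mg/mL, which is three times the total, or about five times the gain over water. At 10%, it reaches eleven times the water value and exceeds the 8 mg/mL obtained with three times as much 188. That fits its longer hydrophobic block and readier micelle formation, and I would take 407 forward as the solubiliser.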